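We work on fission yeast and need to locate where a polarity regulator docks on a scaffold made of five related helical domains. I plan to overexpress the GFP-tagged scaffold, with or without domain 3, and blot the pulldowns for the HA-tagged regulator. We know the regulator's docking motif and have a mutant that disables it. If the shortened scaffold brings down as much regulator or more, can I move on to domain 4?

That result would leave domain 3 in contention. When talin1 and Caskin2 are overexpressed in COS-7 cells, deleting talin's R8 domain raises Caskin2 recovery even though R8 is a direct binding site. Your scaffold need not behave that way, but if it does, moving on would lose a real site.

Set up six pulldowns, pairing GFP alone, intact scaffold and shortened scaffold with normal or motif-mutant regulator. Check that regulator inputs are similar, and divide recovered HA signal by captured bait. A gain that disappears after division came from bait amount, so interpret the corrected value.

If corrected binding drops, conclude that domain 3 contributes. If the shortened scaffold also captures the motif mutant, suspect stickiness or a second interface. If binding holds or rises and still needs the motif, test fragments covering the other domains for additional sites.

Whenever binding persists, purify unmutated domain 3 and test it against both forms of the regulator, also purified. Accept it as a direct site if it binds only the normal form.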